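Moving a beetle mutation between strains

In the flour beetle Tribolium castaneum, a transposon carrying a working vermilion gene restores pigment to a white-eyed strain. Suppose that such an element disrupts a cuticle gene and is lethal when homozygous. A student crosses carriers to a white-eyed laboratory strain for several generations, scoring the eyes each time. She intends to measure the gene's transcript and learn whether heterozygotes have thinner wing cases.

She should raise a family from each eye shade, comparing beetles of like age and sex, and test every family by PCR spanning the gene–transposon boundary. A positive family is crossed onward until its carriers look alike, then checked again.

Simply taking the darkest beetles risks following an unrecorded insertion while losing a paler, correct one. The impostor may also be lethal and may even show more target transcript, while genuine carriers show only a small decline. This caution comes from one fruit fly stock, so her own PCR must establish which shade is right.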